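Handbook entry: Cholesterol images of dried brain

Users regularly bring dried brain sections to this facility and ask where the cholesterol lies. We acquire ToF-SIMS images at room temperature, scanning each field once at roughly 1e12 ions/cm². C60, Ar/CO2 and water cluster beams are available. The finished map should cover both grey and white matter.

1. Select water clusters first, because they show grey-matter cholesterol at both m/z 369.35 (positive) and m/z 385.35 (negative). The other beams are weak there in negative mode.

2. Set cluster size to beam energy / (target energy per mass × mean constituent mass), since yields fall below roughly 0.2 eV/u. For water, target 0.20 eV/u in positive mode or 0.35 eV/u in negative mode.

3. If water is unavailable for positive mode, prefer 40 keV C60 to 70 keV Ar/CO2. Ar/CO2 fragments less yet delivers fewer counts, because signal also requires material to be ejected and ionised. Do not assume this order holds at high doses.

4. Test spare tissue at equal doses, because the evidence is limited and C60 behaves differently between labs. Average counts / (dose × area) over about five areas each of cortex and corpus callosum.

5. Recheck nearly blank grey matter with water. Cholesterol occurs throughout brain, and either Ar/CO2 or C60 can almost miss it.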